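A system that is nominally off may still supply the signal that gets attributed to something else.

In mice, a drug-operated genetic switch is used to mark basal mammary cells and their descendants. During pregnancy, cells of the neighbouring luminal layer can become marked without the drug, probably because the switch leaks, and are mistaken for basal offspring.

In malaria research, antibody that binds infected red cells after the parasite's PfEMP1 genes are silenced is assigned to other proteins. Some PfEMP1 probably remains on the surface, exaggerating their share. Both errors come from trusting a baseline without testing it.

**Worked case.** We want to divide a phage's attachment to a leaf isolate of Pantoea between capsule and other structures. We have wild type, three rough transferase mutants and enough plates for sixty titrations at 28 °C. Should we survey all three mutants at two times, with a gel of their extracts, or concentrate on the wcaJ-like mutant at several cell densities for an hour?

A lone mutant would be our untested off state. Like lingering PfEMP1, any polymer on it could enlarge the share given to other structures, and varying the density would not identify what was binding.

The survey is safer. In Klebsiella, equally rough, plaque-resistant mutants can adsorb almost no phage or most of it, and even ΔwcaJ can be a strong binder, probably through retained large polysaccharide. This is not seen everywhere, so treat it as a possibility to test in Pantoea. Measure adsorption at 10 and 60 minutes at equal densities, and stain extracts from about 10⁹ CFU with alcian blue after 12% SDS-PAGE. Base the division on a mutant without detectable large polymer.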